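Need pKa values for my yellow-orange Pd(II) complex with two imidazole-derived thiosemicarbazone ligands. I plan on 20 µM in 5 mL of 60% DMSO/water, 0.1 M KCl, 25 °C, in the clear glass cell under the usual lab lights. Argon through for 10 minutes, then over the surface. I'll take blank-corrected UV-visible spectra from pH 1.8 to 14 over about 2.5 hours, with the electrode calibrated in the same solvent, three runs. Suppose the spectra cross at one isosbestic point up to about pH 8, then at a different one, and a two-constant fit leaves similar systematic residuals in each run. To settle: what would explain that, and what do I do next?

The likeliest explanation is more than two protonation steps, some overlapping. I will refit the full spectra with three, then four constants, keeping the simplest model that removes the residual pattern and agrees across runs.

The shifted isosbestic point implies at least three absorbing species. Each ligand has more than one ionisable site, and equivalent sites on two ligands can titrate close together with nearly identical spectral changes, sharing one crossing.

Room light is probably too weak to matter, but slow decomposition in strong alkali could also give repeatable residuals. Before reporting constants, I will back-titrate one sample. If its dilution-corrected spectra do not retrace, I will fit only the reversible range.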